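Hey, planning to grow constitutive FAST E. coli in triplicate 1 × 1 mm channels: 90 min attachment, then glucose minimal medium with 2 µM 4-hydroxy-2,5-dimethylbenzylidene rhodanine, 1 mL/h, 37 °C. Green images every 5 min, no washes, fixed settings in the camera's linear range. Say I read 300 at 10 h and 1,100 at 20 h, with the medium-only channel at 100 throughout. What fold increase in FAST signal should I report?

Report a fivefold increase between 10 and 20 h. Subtract the medium-only reading from each value first, which gives (1,100 − 100)/(300 − 100) = 1,000/200 = 5. The raw ratio of about 3.7 understates the change because both readings include the same 100 counts of camera offset and background.

Leaving the dye in without washing is how FAST is meant to be used. The fluorogen is only very weakly fluorescent in solution and lights up when it binds the protein. Whatever the free dye contributes is included in a blank running the same medium, and that blank stays flat. Binding is reversible, so washing would actually remove your signal.

The one thing I'd stop to consider is whether a growing biofilm could run short of dye, which would depress the later reading. At 2 µM and 1 mL/h, you supply 2 nmol every hour. As a rough, generous estimate, a billion cells with 100,000 FAST molecules each would hold less than 0.2 nmol of binding sites, accumulated over many hours. The dye also enters cells readily and should diffuse through a hundred micrometres of biofilm in minutes or less. Its free concentration, and therefore the fraction of FAST occupied, should be essentially the same at both times. FAST also needs no oxygen-dependent maturation, so it continues to fluoresce as the biofilm thickens.

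With fixed settings and a linear camera response, the corrected readings are directly comparable. Calculate the ratio separately for each of your three channels, then give the mean and spread. For these numbers, you can write that background-subtracted FAST fluorescence increased fivefold from 10 to 20 h.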